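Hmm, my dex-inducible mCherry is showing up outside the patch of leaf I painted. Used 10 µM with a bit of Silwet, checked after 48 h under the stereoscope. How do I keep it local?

Most likely the dex itself is spreading. Silwet carries it across the surface and into the leaf, and 10 µM for 48 h leaves plenty to induce cells further away.

Drop the Silwet and try 0.1, 0.3 and 1 µM as 1 to 2 µl droplets inside a ring of lanolin or petroleum jelly, away from the midrib. Blot and rinse after one or two hours without washing liquid over the leaf, then look at 12 to 24 h. If uptake is poor, use a small 1% agarose plug containing dex, or restore Silwet at just 0.005%. Mark the patch and keep leaves from touching.

Include a solvent-only plant and a dex-painted wild type. Signal in the first suggests leaky expression, so try another line. Signal in the wild type is autofluorescence, usually from damage or chlorophyll passing a long-pass filter, so use a band-pass filter and less surfactant.

If those are dark, the pattern helps. A broad halo or streaks along veins point to dex transport. A fringe only a few cells wide could be free mCherry moving through plasmodesmata, which an H2B fusion should stop.

For boundaries sharp to a single cell, switch to Cre/lox clones with a cell-autonomous marker, because local dex will always leave some gradient.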